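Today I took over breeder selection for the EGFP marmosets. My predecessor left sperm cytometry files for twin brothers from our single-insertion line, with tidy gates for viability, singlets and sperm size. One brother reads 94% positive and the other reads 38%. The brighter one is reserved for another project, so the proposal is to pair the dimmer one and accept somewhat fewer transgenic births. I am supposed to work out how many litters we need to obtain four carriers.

Before counting litters, I need PCR on this male's sperm and blood-depleted fibroblasts, because he may have nothing to transmit. If his brother is a carrier, their shared fetal circulation could have left him with transgenic blood cells. A non-carrier in that position can show substantial sperm fluorescence despite clean gating. The evidence is slight, so 38% cannot diagnose him either way.

Blood or fresh skin could just give me his brother's genotype. I will grow skin fibroblasts, freeze and thaw them, and allow at least five further days of culture before testing for the transgene and a host gene. Cells from a female born with a brother will be my depletion control and should end up without SRY. The sperm PCR gets known positive and negative samples, and I will purify the sperm and repeat anything faint or inconsistent.

If both tests are positive, I expect half his offspring to be carriers, so four would take about eight infants on average. If both are negative, I expect none and must ask for another male.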